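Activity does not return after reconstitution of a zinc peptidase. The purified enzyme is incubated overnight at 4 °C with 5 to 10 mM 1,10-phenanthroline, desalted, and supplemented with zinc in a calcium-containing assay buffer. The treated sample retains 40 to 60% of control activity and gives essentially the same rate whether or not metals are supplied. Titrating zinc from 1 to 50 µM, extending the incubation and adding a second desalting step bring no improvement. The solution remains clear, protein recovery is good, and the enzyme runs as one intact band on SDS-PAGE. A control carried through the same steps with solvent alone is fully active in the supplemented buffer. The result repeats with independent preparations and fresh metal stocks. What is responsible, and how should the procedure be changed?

Most likely, overnight phenanthroline irreversibly inactivates the enzyme that loses its zinc, perhaps by distorting the site. Misfolded apoenzyme can remain soluble and look normal on SDS-PAGE. The residual activity comes from molecules that either kept their zinc or recaptured traces from the buffer. Your titration, second desalting and control argue against zinc shortage, chelator carryover and zinc inhibition.

Try EDTA first, since it can be reversible where phenanthroline is not, as with the collagenase T peptidase domain. This doesn't hold everywhere, so compare both on your enzyme. Use 10 mM EDTA overnight at 4 °C without calcium, desalt, and incubate for 30 minutes with 10 µM zinc, 10 mM calcium, both or neither. Rescue may need both metals, and some activity will probably survive stripping.

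If that fails, minimise time without metal:

1. Include 2 to 5 mM calcium during phenanthroline treatment and desalting, since adding it only at the assay may be too late to protect the fold.
2. Try 2 mM phenanthroline at 20 to 25 °C, sampling at 10, 30, 60 and 120 minutes. Omit reducing agents, which promote oxidative damage with phenanthroline and trace copper.
3. Spin desalt into Chelex-treated buffer, with high-purity calcium added after the Chelex step.
4. Split each sample immediately, give half a slight excess of zinc, and assay both halves after 15 to 30 minutes. Choose the shortest treatment giving low activity without zinc and good recovery with it.

If cleaner buffers lower the residual activity, stray zinc was reactivating the enzyme. If activity never returns after either chelator, the apoenzyme is probably too unstable to isolate. Try 10% glycerol on ice, or fall back on brief phenanthroline inhibition in the assay, reversed by dilution or zinc.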